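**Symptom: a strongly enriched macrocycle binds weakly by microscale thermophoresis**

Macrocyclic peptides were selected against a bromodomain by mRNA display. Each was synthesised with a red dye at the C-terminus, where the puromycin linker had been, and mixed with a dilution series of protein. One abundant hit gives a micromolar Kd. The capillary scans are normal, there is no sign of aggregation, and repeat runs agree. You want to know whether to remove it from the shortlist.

**Possible cause:** The dye may be weakening binding. A terminus that carried mRNA during selection will not necessarily accept a fluorophore, which could clash with the protein or distort the ring. The penalty can be large enough to make a nanomolar ligand look micromolar. Instrument checks cannot reveal it, because every capillary contains the same conjugate.

**Remedy:** Keep the hit until you have measured it without dye.

1. Obtain the unlabelled macrocycle and determine its Kd by surface plasmon resonance.
2. If you need a fluorescent version and the cyclisation chemistry allows it, also label the N-terminal end through a short spacer. A gap between the two conjugates well beyond replicate scatter suggests interference.
3. Compare all shortlisted hits by unlabelled affinity, and remove this one if it still binds weakly.
4. Continue thermophoresis with a conjugate whose Kd lies within a few-fold of the unlabelled value.

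Evidence for this fault is sparse, so its frequency and mechanism are uncertain. Neither end can be assumed safe, and the unlabelled measurement settles your own case.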